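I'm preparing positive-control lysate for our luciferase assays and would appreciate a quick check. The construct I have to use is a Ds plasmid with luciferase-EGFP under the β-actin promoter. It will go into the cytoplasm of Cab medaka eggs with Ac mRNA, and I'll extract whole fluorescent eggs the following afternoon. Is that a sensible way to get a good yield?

Yes. Cytoplasmic injection sacrifices yield when the plasmid uses ef1αA, which with Ac mRNA gives about 3.5 times the one-day lysate activity from the yolk. Yours uses β-actin, for which the cytoplasm gives at least as much activity and better survival. Changing sites would lose eggs for no benefit.

Inject at the one-cell stage, using 10 ng/µL plasmid and 100 ng/µL Ac mRNA, and incubate at 28°C. Set aside uninjected siblings for background, and harvest the fluorescent eggs whole after one day, just as you planned.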